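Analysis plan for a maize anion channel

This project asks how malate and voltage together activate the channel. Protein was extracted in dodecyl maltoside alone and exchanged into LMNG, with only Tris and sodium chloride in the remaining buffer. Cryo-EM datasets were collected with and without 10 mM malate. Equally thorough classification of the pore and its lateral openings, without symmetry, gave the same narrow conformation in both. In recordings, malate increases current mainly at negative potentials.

Matching structures can be an artifact when cholesteryl hemisuccinate is present, because its succinate can occupy malate sites and apparently trap lipid-plugged states. That would call for repurifying without it. Our protein never encountered this additive, and focused classification has already been done, so no such control is needed.

We will report that no malate-dependent change was detected in detergent at zero voltage. We will then reconstitute the channel into bilayers and compare structures with and without malate, using polarized liposomes to test whether the change requires a membrane potential.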